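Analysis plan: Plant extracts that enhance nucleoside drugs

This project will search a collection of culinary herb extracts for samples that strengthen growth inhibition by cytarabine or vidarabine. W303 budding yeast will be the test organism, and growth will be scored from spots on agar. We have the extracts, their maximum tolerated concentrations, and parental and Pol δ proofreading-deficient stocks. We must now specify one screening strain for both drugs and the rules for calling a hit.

The usual first choice would be to imitate DNA-labelling strains by combining the human transporter ENT1 with one broad kinase, such as deoxycytidine kinase (DCK). However, these drugs are limited mainly by their first phosphorylation, and yeast takes up enough of them on suitable medium. That design includes an unnecessary transporter and risks poor vidarabine activation, which could hide real enhancers. The size of that shortfall has not been established. We will devote both genes to activation.

1. Construction. Human adenosine kinase (ADK), intended for vidarabine, will be flanked by the TEF1 promoter and CYC1 terminator. Human DCK, intended for cytarabine, will use the ADH1 promoter and terminator. Both stocks will receive the combined cassette at LEU2.
2. Medium. We will restore prototrophy, including ADE2 and URA3, and use defined agar free of thiamine, adenine, uracil and leucine.
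3. Calibration. Each drug will be titrated, initially around 10–20 μM, against both engineered strains and a parent without the cassette. We will read threefold serial spots through day five. The working dose must suppress the proofreading mutant while permitting parental growth.
4. Quality checks. Immunoblots must show comparable amounts of both kinases. Gemcitabine should suppress the two engineered strains to a similar degree. We will introduce ENT1 only if expression is sound and sensitivity remains inadequate.
5. Screening. The engineered parent will be tested with solvent, extract alone, drug alone and the combination. A hit must reproducibly reduce growth more than expected from the separate treatments.
6. Confirmation. Hits will be retested without the cassette to establish dependence on drug activation. We will also blot treated cells in case an extract merely raises kinase levels.

Native uptake has not been validated in the presence of extracts, which may bring thiamine or other nutrients back into the medium. Before accepting a negative result, we will check that the drug still inhibits the positive control with that extract present.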